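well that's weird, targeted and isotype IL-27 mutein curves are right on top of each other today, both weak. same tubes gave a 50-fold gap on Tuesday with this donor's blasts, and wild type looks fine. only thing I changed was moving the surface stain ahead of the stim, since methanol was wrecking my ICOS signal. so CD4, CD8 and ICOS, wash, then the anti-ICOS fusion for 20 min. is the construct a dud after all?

Probably not. Your ICOS staining antibody is most likely blocking the fusion's epitope, leaving it to behave like the isotype mutein. Wild type doesn't need targeting, so it looks fine.

Keep CD4 and CD8 where they are, but drop ICOS from the pre-stain and measure it in a parallel unstimulated well. To confirm, titrate both muteins with and without the ICOS pre-stain. The gap should return without it.

If you need ICOS in the same well, try a noncompeting clone after fixation, before methanol, in a methanol-tolerant dye such as Alexa Fluor 488 or 647. Methanol damages PE and APC.

If the gap stays closed, check ICOS on the blasts, since it falls as they rest, and repeat Tuesday's protocol with freshly activated cells.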